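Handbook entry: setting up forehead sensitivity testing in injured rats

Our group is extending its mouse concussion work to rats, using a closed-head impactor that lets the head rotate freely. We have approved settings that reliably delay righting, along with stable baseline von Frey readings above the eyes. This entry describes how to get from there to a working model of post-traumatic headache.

1. Choose the contact point first, starting over bregma. In mice, repeated hits there produce periorbital allodynia, while moving about 5 mm forward can remove nearly all of the effect.
2. Position the head by external landmarks and ink the piston. The mark shows where contact actually occurs.
3. Log righting time only as a measure of unconsciousness. An animal can be slow to right without measurable trigeminal sensitization, so our settings are not yet validated for headache.
4. Pilot sham, bregma and a forward site at equal energy. The mouse evidence is thin, and its distances and timing may not transfer to rats.
5. Fit threshold = sham mean + site effect, and calculate a confidence interval for the difference between sites. Size the main experiment for the site you adopt, since another site's effect could mislead you.
6. Add grimace scoring and trigeminal Egr1, initially around days five and seven. Brain glial expression is insufficient because it can rise without allodynia.
7. If thresholds stay flat, inspect placement before raising energy. Harder hits add injury and leave any aiming error uncorrected.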